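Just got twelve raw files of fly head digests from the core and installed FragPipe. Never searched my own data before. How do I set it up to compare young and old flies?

Use FragPipe's LFQ-MBR workflow, assuming these are label-free DDA runs. Check with the core first, since DIA needs DIA_SpecLib_Quant and TMT needs the matching TMT workflow.

- In Config, follow the prompts to download MSFragger and IonQuant.
- In Workflow, load LFQ-MBR and add all twelve files. Enter young or old as the experiment, and give each independent sample a unique bioreplicate number.
- In Database, download the UniProt Drosophila melanogaster reference proteome with decoys and contaminants. Include unreviewed entries, or you'll miss many fly proteins.
- In MSFragger, keep the defaults for high-resolution tryptic data: two missed cleavages, fixed cysteine carbamidomethylation, and variable methionine oxidation and protein N-terminal acetylation. Ion trap fragments need a wider tolerance, about 0.6 Da.
- Keep 1% FDR, MaxLFQ and match between runs, choose an empty output folder, and run.

Try one file first to catch setup errors, and avoid spaces in folder paths. Expect a few thousand proteins. If you get very few, recheck the database, enzyme and alkylating reagent.

For the comparison, upload combined_protein.tsv and experiment_annotation.tsv to FragPipe-Analyst and select MaxLFQ intensities. Check the PCA for outliers, keep proteins measured in at least two thirds of each group, and use an adjusted p-value below 0.05. List proteins consistently found at only one age separately, since that filter removes them.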